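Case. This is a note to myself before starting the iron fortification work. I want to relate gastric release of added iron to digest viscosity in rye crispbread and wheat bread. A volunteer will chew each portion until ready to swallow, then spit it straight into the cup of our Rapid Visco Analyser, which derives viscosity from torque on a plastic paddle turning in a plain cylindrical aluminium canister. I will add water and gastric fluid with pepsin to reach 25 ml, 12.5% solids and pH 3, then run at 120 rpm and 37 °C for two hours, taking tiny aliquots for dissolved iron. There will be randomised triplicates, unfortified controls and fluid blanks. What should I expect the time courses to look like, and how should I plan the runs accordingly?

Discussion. The shape of both curves depends on whether the sample mixes. Torque reports viscosity when the paddle shears a reasonably uniform suspension, but what will be in my cup at the start? A mouthful ready for swallowing has been packed together with saliva so that it stays in one piece, and that applies to crispbread as well as soft bread. My 12.5% solids will really be a sticky mass sitting in watery fluid.

Tearing that mass requires opposing forces. The paddle supplies one, but a smooth, wet cylinder offers almost nothing to push back. I therefore expect the bolus to be carried round largely intact and to break down late. The readings would poorly represent the digest, in a direction I cannot predict, and slow iron release could simply reflect poor mixing. Blanks and replicates would not correct either problem.

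I will give the wall some grip by attaching three thin vertical plastic ribs, 120° apart, which the standard paddle clears by about 1 mm. The baseline should then fall as the lump breaks, perhaps rising later as fibre hydrates, with passing spikes where fragments catch. A pilot with each food will confirm that nothing rides on the paddle and that the ribs survive warm acid. Then I will run the series with that geometry fixed, treating viscosities as comparative.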